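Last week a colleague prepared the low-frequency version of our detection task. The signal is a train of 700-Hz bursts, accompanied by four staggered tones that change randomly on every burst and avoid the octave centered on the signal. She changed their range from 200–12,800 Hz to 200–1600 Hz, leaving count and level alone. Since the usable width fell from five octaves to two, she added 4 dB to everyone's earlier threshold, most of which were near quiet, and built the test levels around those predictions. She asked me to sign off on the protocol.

The arithmetic is correct, but the test levels are probably much too low. It accounts for nearby energy, whereas performance here depends mainly on hearing the repeated tone as separate from the random ones. With all four tones in the surrounding three octaves, that separation can fail, and masking can be as strong as if they were inside the protected octave.

I recommend budgeting for a rise of roughly 20 dB. That figure is provisional, so she should check it with a pilot. For individual predictions, she should measure thresholds with the tones within a third of an octave of 700 Hz, at the same count, level and timing, and begin tracks above those values.

A uniform correction is also unsuitable. Listeners near quiet may worsen greatly while heavily masked listeners barely move, compressing the spread. She should express thresholds relative to quiet, interleave both ranges, and add a control with matched tones per octave. Any spatial release must use the co-located baseline from its own range, with a check for floor effects.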